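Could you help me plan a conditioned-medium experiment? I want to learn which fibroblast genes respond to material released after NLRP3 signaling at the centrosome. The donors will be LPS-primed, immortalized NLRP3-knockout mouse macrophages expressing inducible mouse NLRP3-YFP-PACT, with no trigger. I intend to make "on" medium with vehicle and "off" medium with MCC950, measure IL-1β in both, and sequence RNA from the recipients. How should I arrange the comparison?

Change the "off" medium before you pay for sequencing. This fusion clusters and keeps signaling in up to 10 µM MCC950, despite its normal binding site. Your two media would contain similar amounts of IL-1β, and real fibroblast responses could cancel out of the comparison. That would not mean that the donors signal without NACHT.

Use CY-09 at 1.56–6.25 µM, added 30 minutes before LPS and inducer. Confirm drug activity on R258W cells, and choose a dose that spares a trimerized pyrin domain, since inhibition of that construct points to effects on priming, viability or downstream steps. Harvest at about 11 hours, measure IL-1β by ELISA, and record 100 × treated/vehicle for every batch.

The drug, LPS and inducer will travel with the medium. To match that exposure, add the same concentration of CY-09 to the "on" medium after harvest, and balance the solvent. Prepare independent, paired batches, and make your main contrast the one between medium from CY-09-pretreated donors and medium given CY-09 after collection.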